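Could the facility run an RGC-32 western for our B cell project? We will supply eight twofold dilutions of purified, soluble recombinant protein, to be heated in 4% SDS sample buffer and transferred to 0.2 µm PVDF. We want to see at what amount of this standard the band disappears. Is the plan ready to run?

When the result is a vanishing band, we ask whether everything in the sample reaches the gel, since material lost in preparation makes a low amount read as zero. With B cell pellets this matters for RGC-32. Lysis in 4% SDS can miss weak expression that adding 300 mM NaCl exposes, possibly by freeing the protein from other cell components.

That problem requires cellular material from which the target must be extracted. Your protein is pure and already dissolved, so there is no extraction to fall short. The plan is ready, and we will use the ordinary buffer, load equal volumes and report the lowest amount that gives a visible band.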